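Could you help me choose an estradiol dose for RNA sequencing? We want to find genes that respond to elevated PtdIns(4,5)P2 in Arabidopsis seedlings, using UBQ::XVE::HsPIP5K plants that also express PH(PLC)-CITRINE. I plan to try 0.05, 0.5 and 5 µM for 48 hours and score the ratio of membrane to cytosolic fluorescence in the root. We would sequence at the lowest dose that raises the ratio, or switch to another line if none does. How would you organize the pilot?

A fluorescence ratio arises from the sensor distributing itself between membrane and cytosol, so it reports a lipid rise only if more sensor binds. In these plants, PH(PLC) stays cytosolic in roots after 48 hours on 0.5 µM estradiol, although induced seedlings undergo a massive conversion of PtdInsP to PtdInsP2. Competition from endogenous proteins is one possible explanation, but the cause is unresolved. Your rule could lead you to use too much estradiol or abandon an excellent line.

Set the dose from the lipids themselves.

1. For every dose and a solvent-only mock, prepare three replicates of three seedlings, timed to be six days old at labeling.
2. Give each sample 10 µCi of ³²P-orthophosphate for about the last 20 hours of the 48-hour treatment. The shift grows with time as well as dose, so match the duration planned for the RNA harvest.
3. Extract the lipids and resolve them by thin-layer chromatography.
4. Quantify the PtdInsP and PtdInsP2 spots by phosphorimaging. Divide the PtdInsP2 signal by the PtdInsP signal in each sample, and compare these ratios with the mock. An active kinase lowers PtdInsP and raises PtdInsP2.
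5. If you want confocal support, use plants carrying the kinase and PH(FAPP1)-CITRINE. This PtdIns4P sensor lies mainly at the plasma membrane in mock roots and leaves it after 48 hours on 0.5 µM estradiol. Record that as a yes-or-no sign of activity, without using it to grade doses or lines.

Describe your eventual gene list as a response in seedlings with elevated PtdInsP2. Placing the extra lipid at the root plasma membrane would take separate evidence, such as measurements on that membrane fraction.

Keep the line if its lipids respond, whatever PH(PLC) shows, and sequence unlabeled sibling seedlings at the lowest dose that gives a clear shift in all three replicates.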